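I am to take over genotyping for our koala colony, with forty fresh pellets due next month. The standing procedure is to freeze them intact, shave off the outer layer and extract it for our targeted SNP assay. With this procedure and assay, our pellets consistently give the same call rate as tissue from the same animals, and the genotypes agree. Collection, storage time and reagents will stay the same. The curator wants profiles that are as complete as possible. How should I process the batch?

My first thought is that frozen, shaved koala pellets usually leave around two thirds of loci uncalled. Where that happens, I would shake each fresh pellet in lysis buffer, remove it and freeze the wash at once, bringing the loss down to about a sixth.

But the point of washing is to get near tissue quality, and our procedure is already there, in both completeness and agreement. Nothing about this batch will differ, so there is no loss for a wash to recover. I will freeze and shave as we normally do.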